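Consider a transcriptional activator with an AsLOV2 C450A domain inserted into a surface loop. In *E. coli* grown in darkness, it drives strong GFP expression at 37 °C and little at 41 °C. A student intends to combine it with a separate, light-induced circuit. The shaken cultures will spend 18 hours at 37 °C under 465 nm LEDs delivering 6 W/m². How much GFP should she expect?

She should expect the off state, with roughly a tenth of the dark signal or less. That figure is a first estimate borrowed from the thermal response of such hybrids.

Because C450A removes the cysteine that forms the flavin adduct, unchanged expression seems the natural prediction. However, the mutation should be trusted only against brief handling light. Hours of blue light can still produce a lit-like state, probably through flavin photoreduction, even in aerated cultures.

To judge an exposure, multiply irradiance by time. Here, 6 W/m² × 64,800 s gives about 390 kJ/m². Around 350 kJ/m² delivered over 16 hours is enough for switching, and the minimum is unknown.

The evidence covers few constructs, so she should test hers. She needs dark and illuminated cultures at 37 °C and dark cultures at 41 °C, each with insert-free and activator-free controls. Measuring the liquid temperature will reveal any lamp heating. Fold repression is GFP per unit density at 37 °C in darkness divided by the treated value. The hybrid should approach background while the insert-free activator stays high.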